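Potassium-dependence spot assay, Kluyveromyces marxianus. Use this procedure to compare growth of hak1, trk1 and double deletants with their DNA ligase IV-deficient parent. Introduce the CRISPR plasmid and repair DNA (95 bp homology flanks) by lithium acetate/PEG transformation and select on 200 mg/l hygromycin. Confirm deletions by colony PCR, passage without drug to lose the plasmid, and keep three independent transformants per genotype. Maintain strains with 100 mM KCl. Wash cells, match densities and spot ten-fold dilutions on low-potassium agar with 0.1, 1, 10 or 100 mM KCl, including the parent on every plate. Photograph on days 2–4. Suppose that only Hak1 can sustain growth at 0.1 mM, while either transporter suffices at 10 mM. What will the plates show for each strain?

The potassium available to a spot comes from the added KCl, the plate ingredients and the cells themselves. Washing removes the 100 mM maintenance medium, while internal stores remain and can support a few divisions. That may leave a faint film in the densest spots, but cannot produce colonies down the dilution series. Background potassium matters more, because ordinary agar can contribute more than your lowest addition. You have specified low-potassium agar, so provided the nutrient base is also low in potassium, the residue should be too small to erase the contrast. Leakage from dying cells is likewise confined mostly to dense spots, so score the dilute ones.

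Editing or passaging could also introduce an unrelated growth defect. To mislead you, though, it would have to recur in three independent transformants and be rescued by potassium. That is unlikely, especially as ligase IV deficiency suppresses end-joining mutations and random integration. The parent shares that background, the plasmid has been removed, and maintenance in 100 mM KCl reduces selection for suppressors. Keep that supplement in the transformation recovery and selection media too.

At 0.1 mM, expect the parent and the trk1 deletant to grow down the dilution series, while the hak1 and double deletants show little or nothing. At 10 mM, the parent and both single deletants should grow well, and the double should fail or be clearly impaired, depending on how much nonspecific uptake supplies. At 100 mM, all four should grow, with the double possibly a little slower. At 1 mM, the parent and trk1 deletant should grow and the double should not. Your supposition doesn't fix the hak1 result there, although partial recovery is plausible, and that plate will help locate the concentration at which Trk1 becomes sufficient.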